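**Booking Lrrk2 flow experiments**

Calibrated filaments measure how hard a rat must be touched before it withdraws. A set ending at 15 g serves for paws, but a feeding rat's chin often needs more, so sensitive skin can be scored as unresponsive. A range borrowed from an easier target conceals real responses.

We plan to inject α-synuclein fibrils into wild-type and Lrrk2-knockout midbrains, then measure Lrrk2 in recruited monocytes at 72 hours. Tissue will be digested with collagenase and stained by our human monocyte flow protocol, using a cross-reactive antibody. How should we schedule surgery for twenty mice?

This schedule also rests on a borrowed range, below which everything reads as nothing. Human cells correspond to the paw and mouse cells to the chin: in culture, mouse macrophages contain about fivefold less LRRK2. Wild types may match knockouts, probably for that reason, wasting every surgery.

A stiffer filament strengthens the test, but here the established fix increases the target, and switching clones may not help.

1. Before booking surgery, order BAC transgenics with unmutated mouse Lrrk2 under its own promoter (JAX 012466), which reach human-like levels.
2. Confirm separation from knockouts in CD11b-positive spleen cells, adding nontransgenic littermates to test native detection.
3. Schedule transgenics and knockouts together on each surgery day.
4. Subtract knockout medians population by population, and report the values as overexpression.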